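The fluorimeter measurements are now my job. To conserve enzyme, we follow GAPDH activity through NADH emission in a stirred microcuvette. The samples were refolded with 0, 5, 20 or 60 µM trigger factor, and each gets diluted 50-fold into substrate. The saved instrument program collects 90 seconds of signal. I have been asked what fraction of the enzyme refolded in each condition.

A 50-fold dilution leaves 1.2 µM trigger factor in my top sample. If Kd is around 0.3 µM, the bound fraction of monomers is about 1.2/(1.2 + 0.3), or 80%. Those subunits may be close to native already, but repeated capture postpones their assembly into active tetramers. Ninety seconds would mostly show me that wait, making the chaperone look increasingly inhibitory.

I will run the 60 µM sample first, allowing an hour and extending that if the rate keeps growing. Enzyme amount, dilution and gain must match throughout. I also need ample substrate and emission that stays proportional to NADH.

For each trace, I will find the steepest sustained linear region with a moving window. After subtracting the blank slope, I will divide by the native enzyme's corresponding value. If substrate runs low or product slows the reaction first, that fraction is only a minimum.

I expect activation over roughly ten minutes. If it takes as long as refolding from denaturant, I may be counting new folding too.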